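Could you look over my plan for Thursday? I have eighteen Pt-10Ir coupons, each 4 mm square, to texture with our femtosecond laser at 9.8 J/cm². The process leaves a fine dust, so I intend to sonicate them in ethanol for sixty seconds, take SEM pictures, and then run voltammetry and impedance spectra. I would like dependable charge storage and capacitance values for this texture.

Swap the sonication for a CO₂-snow jet. Sixty seconds in the bath can knock 5–10 µm chunks off your texture and depress both values, yet your pictures would look fine. Snow leaves a similarly stable surface and takes smaller pieces, up to 2–4 µm.

Use six coupons for setup. Fix them down and direct the nozzle at the laser spot, about 30° to the stage. Photograph the same sites before and after spraying at roughly 1,000×, 5,000× and 20,000×, and adopt the mildest distance and duration that clear the dust.

Divide the other twelve equally among no cleaning, spraying after lasing and spraying during lasing. The last may win at your fluence, but it attenuates the beam, so measure the transmitted energy.

Give each 45 cycles in phosphate-buffered saline at 50 mV/s between −0.6 and 0.8 V versus Ag/AgCl, imaging before and afterward. Keep treatments whose surfaces change far less than the uncleaned ones. For those, report one cycle's ∫|I|dt and the Randles-fit capacitance, each divided by geometric area.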